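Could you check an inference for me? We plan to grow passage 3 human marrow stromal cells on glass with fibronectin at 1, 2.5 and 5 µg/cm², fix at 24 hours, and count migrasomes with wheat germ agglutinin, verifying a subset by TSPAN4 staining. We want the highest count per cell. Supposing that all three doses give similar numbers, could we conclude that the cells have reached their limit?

A general membrane stain can make debris look like migrasomes, but your TSPAN4 check addresses that. What catches my attention is that every condition is a different amount of the same thing, chosen to encourage one mechanism. A plateau in such a series shows only that more of that thing doesn't help. If the output has another source, a different condition may do better.

Fibronectin is the choice for crawling, yet your cells also make migrasomes when they sit still and pull their edges back. You would be mistaking the limit of one coating for the limit of the cells, and settling for too few.

So no, you couldn't conclude that. Poly-L-lysine gives these cells more migrasomes each at 24 hours than fibronectin does, probably through firmer attachment, though the evidence is thin and the gain needs measuring. Replace your middle dose with poly-L-lysine at 5 µg/cm² and compare it with fibronectin at the same density. Count all the way around more than 50 cells per coating, repeat in three independent experiments, and adopt it if its median is higher each time.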